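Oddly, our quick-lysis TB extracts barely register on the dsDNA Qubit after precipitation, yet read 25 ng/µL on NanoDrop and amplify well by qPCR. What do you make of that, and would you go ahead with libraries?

Heat or alkali may have left much of the DNA single-stranded, so it amplifies but barely registers on Qubit. Alternatively, there is very little DNA, and RNA or carryover inflates the NanoDrop reading.

I'd pilot two or three libraries. Tagmentation needs double strands, but alkaline GenoLyse extracts of cultures can retain or regain enough for Illumina DNA Prep after precipitation and bead clean-up. Other reagents need testing, and avoid Xpert sample buffer, whose extracts can fail despite high readings.

Clean with an equal volume of AMPure and screen with a roughly 600 bp mycobacterial PCR, since short qPCR targets can amplify from unusable DNA. Yours may still be too dilute, so use 12 to 15 library cycles and check concentration, size, mapping and depth before committing the batch.

If that fails, run single-copy qPCR against a genomic standard. Nanograms per microlitre would suggest denaturation, so try random-primed second-strand synthesis or a single-stranded library kit. Picograms mean low yield, so re-extract inactivated cells by bead beating and bead clean-up.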